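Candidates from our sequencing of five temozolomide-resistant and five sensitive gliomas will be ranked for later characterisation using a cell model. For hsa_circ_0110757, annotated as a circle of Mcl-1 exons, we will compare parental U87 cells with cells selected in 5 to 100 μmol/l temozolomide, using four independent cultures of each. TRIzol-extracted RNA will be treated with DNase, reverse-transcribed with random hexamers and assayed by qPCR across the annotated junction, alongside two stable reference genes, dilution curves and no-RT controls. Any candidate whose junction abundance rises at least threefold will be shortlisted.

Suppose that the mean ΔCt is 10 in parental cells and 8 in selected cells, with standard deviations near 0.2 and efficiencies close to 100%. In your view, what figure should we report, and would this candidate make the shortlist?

Junction qPCR measures RNA carrying the back-splice sequence relative to the reference genes, and at 100% efficiency each cycle represents a twofold difference. Random hexamers suit a target without a poly(A) tail, while DNase treatment and no-RT controls address genomic DNA.

Without RNase R treatment, the assay does not prove that every template is circular, since trans-spliced linear RNA could carry the same junction. That would matter for a claim about structure, but the selection rule concerns the abundance of an already annotated junction, which is what is being measured. Confirming circularity belongs to the later characterisation.

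The ΔΔCt is 8 − 10 = −2, giving a fourfold increase. With four cultures per group and standard deviations near 0.2, the standard error of the difference is about 0.14 cycles, and the 95% confidence interval is roughly 3.1- to 5.1-fold.

Report fourfold higher hsa_circ_0110757 junction abundance in the selected cells than in parental U87 cells. The candidate clears the threefold threshold and makes the shortlist.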